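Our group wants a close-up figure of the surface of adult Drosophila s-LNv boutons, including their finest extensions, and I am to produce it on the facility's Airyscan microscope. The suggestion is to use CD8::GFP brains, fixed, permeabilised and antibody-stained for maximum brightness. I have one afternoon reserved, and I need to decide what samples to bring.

Stained slides would be bright, but they can lack many of the filopodia visible in unfixed brains, even when the branches look flawless. Processing probably accounts for that, and I will not count on sharper optics to make up the difference.

I will keep CD8::GFP, since a cell-filling marker can overlook these extensions even before fixation. At the facility, I will dissect each brain, mount it unfixed in saline and immediately collect its native signal, with the same delay for every panel. I am bringing live flies, forceps and filtered saline.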